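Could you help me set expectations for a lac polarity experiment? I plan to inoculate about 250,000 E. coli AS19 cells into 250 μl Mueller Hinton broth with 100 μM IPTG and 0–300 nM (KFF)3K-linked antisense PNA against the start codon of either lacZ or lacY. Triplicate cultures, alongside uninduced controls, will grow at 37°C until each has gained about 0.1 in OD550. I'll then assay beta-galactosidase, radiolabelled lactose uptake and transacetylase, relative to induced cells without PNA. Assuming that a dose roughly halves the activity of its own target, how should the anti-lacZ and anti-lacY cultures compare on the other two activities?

Let's draw the message in order: lacZ, lacY, lacA. Blocking a start codon leaves RNA bare of ribosomes, encouraging premature termination and decay. That mainly hurts downstream genes, while the upstream lacZ segment can still be translated when we block lacY.

What else separates our treated cells from the reference? They receive a membrane-active peptide, and AS19 is unusually permeable, so general inhibition could lower all three activities. To mimic polarity, though, it would have to cut lac output per unit of biomass by tens of percent. Harvesting at the same OD gain largely cancels slower growth, and nearly all that biomass forms during treatment. Matching OD wouldn't cancel membrane damage, but substantial damage is unlikely at these submicromolar doses if growth stays near normal. Preserved beta-galactosidase with anti-lacY would also argue against a general shutdown.

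We might also wonder whether induction is equal, since LacY helps import IPTG. However, 100 μM IPTG enters well without it, particularly in a permeable strain, so halving the permease should matter little.

We should therefore expect an asymmetric result. With anti-lacZ halving beta-galactosidase, lactose uptake and transacetylase should both fall, probably somewhat less because their genes have their own ribosome-binding sites. A rough estimate is 50–80% of control. With anti-lacY halving uptake, transacetylase should fall comparably, to roughly 50–70%, while beta-galactosidase stays near the induced control.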